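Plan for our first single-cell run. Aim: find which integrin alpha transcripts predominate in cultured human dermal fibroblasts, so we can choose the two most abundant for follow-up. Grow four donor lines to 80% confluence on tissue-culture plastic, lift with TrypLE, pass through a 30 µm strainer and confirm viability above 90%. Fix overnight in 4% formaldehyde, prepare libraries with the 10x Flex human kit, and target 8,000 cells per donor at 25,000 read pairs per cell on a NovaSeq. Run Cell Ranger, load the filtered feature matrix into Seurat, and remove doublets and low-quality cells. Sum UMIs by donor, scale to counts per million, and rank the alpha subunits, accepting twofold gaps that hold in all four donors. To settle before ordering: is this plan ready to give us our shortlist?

Your shortlist depends on comparing different genes within a sample, so the question is whether counting noise, handling or the assay itself could create a twofold gap. Depth looks ample. At a rough 10,000 UMIs per cell, each donor supplies about 80 million counts, so a transcript at 100 counts per million contributes 8,000, with sampling error near one percent. Dropout in individual cells hardly matters once you sum them.

Handling is also unlikely to reorder the leaders. TrypLE acts for minutes, whereas integrin messages generally last hours, and clipping surface protein does not remove RNA. Rounded fibroblasts are roughly 15 to 20 µm across, so most should pass the strainer. Plastic influences integrin expression, but cultured cells are your stated subject.

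The larger uncertainty is what Flex counts. Each UMI represents a probe pair that hybridized and was ligated, so yield depends on the number of pairs targeting a gene, their binding and ligation efficiency, and access to the fixed RNA. Most genes have three pairs, but coverage is not universal or uniform, and genes flagged for off-target binding can be absent from the filtered matrix. Differences in yield could plausibly reach severalfold, which matches or exceeds your threshold. A transcript that is half as abundant but detected four times as efficiently would appear to lead by twofold. All four donors would agree because they share the same probes, and scaling to counts per million would preserve the error.

I am fairly confident that the plan risks a reproducible but incorrect top two, although an overwhelmingly dominant transcript would probably still stand out. I would make one change before ordering: obtain the ranking from conventional bulk RNA sequencing of the same four cultures, using length-corrected transcripts per million and your existing twofold rule. That has biases too, but averages them along whole transcripts, and you were going to pool the cells anyway. Flex is worth adding only if you also want to study variation between cells.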